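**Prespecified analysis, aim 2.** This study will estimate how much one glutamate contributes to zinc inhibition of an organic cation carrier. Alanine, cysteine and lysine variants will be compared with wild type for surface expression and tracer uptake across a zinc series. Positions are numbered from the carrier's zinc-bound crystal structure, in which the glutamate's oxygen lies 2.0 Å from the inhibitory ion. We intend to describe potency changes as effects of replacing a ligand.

Potency shifts mislead when they are used to establish a contact known only from a model. In the dopamine transporter, lysine and cysteine weaken zinc potency at an alanine-tolerant position that is probably not a ligand. Because laboratories' results differ, an experimental distance is the deciding check, and here the 2.0 Å separation already establishes contact independently of any mutant. We will therefore subtract nonspecific uptake, normalize to zinc-free wells, fit the curves, and report each variant's high-affinity IC50 and maximal inhibition as consequences of replacing a coordinating glutamate.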